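A biochemist purifying an apparently disordered protein fragment would naturally assume that unfolding it costs nothing. Yet a fragment with two binding motifs can emerge with the weaker one barely engaging its partner, possibly because some local structure fails to recover. The stronger motif still binds, concealing most of the damage.

In general, a component can be present without being held in a usable arrangement, and a reassuring control may not tell the difference.

Consider a worked case.

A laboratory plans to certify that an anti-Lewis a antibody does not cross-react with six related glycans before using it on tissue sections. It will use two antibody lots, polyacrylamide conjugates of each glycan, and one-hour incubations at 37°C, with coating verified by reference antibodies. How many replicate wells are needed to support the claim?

The conjugates correspond to the purified fragment, and the coating check to its reassuring strong motif. If a glycan is displayed unsuitably, every replicate will repeat the same false negative. The antibody would be certified as specific and might still stain that glycan in tissue.

The fragment can simply be purified without unfolding, but neither synthetic carrier is native or known to be generally better. A glycan can bind on one and fail on the other, possibly for lack of access. Wells should therefore go to different presentations before further repeats. Test all six on polyacrylamide and human serum albumin, coated at about 10 µg/ml, at both 4°C and 37°C. Triplicates are a reasonable start, giving 72 wells per lot and antibody concentration, plus positive and glycan-free controls. Certify a negative only if all four conditions agree and cells naturally displaying the glycan give no contrary evidence.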